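**Negative results near a detection limit**

"Beta does not cluster" is the tempting, mistaken reading when two forms of the enzyme CaMKII are spun at moderate speed and only alpha sediments appreciably. Beta's clusters, probably smaller or more loosely packed, need a much harder spin to be collected.

Dark neurons mislead similarly. In two-vector labelling, the small dose of activating vector that suffices for hippocampal cells leaves infected Purkinje cells unlit, probably because activation thresholds vary with cell type. Both procedures are calibrated on their most obliging subjects.

**Worked case**

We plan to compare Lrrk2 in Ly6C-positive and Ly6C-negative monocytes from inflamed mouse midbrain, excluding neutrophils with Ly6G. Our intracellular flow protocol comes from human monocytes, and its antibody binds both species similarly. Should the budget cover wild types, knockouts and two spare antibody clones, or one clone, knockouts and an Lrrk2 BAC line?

Success on one target is again being taken to guarantee another, although a weaker signal may sink entirely into background. Human monocytes correspond to alpha and the hippocampus. Mouse macrophages, in culture, have about one-fifth the human LRRK2 content, so both wild-type subsets could appear negative.

Choose the BAC line. The obstacle is probably too little protein, which spare clones cannot supply, and so this remedy strengthens the sample instead of the procedure. JAX 012466 expresses unmutated mouse Lrrk2 from its own promoter at human-like levels. Titrate the antibody on transgenic and knockout spleen, including a few nontransgenic littermates. Then subtract each brain subset's knockout median from its transgenic median, and present the comparison as overexpression.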